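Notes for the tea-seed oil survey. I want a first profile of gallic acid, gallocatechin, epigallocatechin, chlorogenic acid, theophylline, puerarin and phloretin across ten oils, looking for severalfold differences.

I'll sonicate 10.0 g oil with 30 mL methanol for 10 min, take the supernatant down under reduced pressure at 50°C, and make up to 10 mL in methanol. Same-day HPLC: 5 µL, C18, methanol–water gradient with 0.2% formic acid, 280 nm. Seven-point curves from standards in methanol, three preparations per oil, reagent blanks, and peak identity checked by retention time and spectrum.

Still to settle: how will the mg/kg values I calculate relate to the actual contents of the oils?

Let's follow a molecule out of the oil. It starts as a polar compound in triglyceride, a poor solvent for it, and sonication puts it within a short distance of methanol. Would it stay behind after just one extraction? We have about 11 mL of oil against 30 mL of methanol. Even with no preference between the phases, about 73% would transfer, and a tenfold preference gives about 96%. Losing half would require it to favour oil nearly threefold, which is implausible for these seven, including phloretin and theophylline.

Next our molecule spends ten minutes being sonicated, perhaps tens of minutes evaporating, and some hours in a vial. The gallocatechins are the most vulnerable to oxidation and epimerisation, but those run fastest in hot, neutral or alkaline water. Here we have methanol, at most 50°C, little oxygen under vacuum and same-day analysis. None of the seven is volatile, so we expect modest losses, similar across oils.

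Finally it reaches the column in the same solvent as its standard, with a little co-extracted lipid that absorbs weakly at 280 nm. An overlapping peak could inflate a trace result, but one large enough to create a severalfold difference should usually distort the spectrum we're checking.

So we expect values close to the actual free contents, probably a little low, by roughly 5–20%, and good enough to show severalfold differences above the quantification limit. With 10.0 g ending in 10 mL, µg/mL in the vial equals mg/kg in the oil. We can proceed and report them as uncorrected for recovery.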